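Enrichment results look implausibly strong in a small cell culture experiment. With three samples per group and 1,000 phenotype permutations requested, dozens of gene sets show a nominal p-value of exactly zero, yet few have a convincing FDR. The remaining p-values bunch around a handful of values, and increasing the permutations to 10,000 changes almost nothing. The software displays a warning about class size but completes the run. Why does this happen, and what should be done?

There are too few samples for phenotype permutation. Six samples can be assigned to two labelled groups of three in only 20 ways, half of them mirror images. Requesting 1,000 or 10,000 permutations just repeats those arrangements, so the p-values bunch together. A zero means that no relabelling beat the observed score, which easily happens by chance with so few alternatives. The FDR rests on the same inadequate null distribution, so it is also unreliable.

I would redo the analysis as follows:

1. Run DESeq2 or limma-voom on the raw counts (limma for arrays), including batch or pairing where relevant. These stabilize variance estimates by sharing information across genes.
2. Rank all expressed genes by the Wald or moderated t statistic, with no significance cutoff.
3. Run GSEAPreranked with 1,000 permutations, or fgsea, starting with Hallmark sets of 15 to 500 genes.
4. Use an FDR below 0.05, and check that the leading-edge genes change consistently across replicates.

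The quickest alternative is to change Permutation type to gene_set in your existing run. Both routes ignore correlation between genes and can overstate significance, so check central claims with limma's CAMERA, which adjusts for it.

Report any remaining zeros as below the run's resolution, roughly p < 0.001 for 1,000 gene set permutations. Reserve phenotype permutation for at least seven samples per group. Even then, very similar RNA-seq replicates can let a few abundant genes make a set look enriched, so if gene scores spread steadily wider with read count, stay with preranked and choose the classic statistic.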